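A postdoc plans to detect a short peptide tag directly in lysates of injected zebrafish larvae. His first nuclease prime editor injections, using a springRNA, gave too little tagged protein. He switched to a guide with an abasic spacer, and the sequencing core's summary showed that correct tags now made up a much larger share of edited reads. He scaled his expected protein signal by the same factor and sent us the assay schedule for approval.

That forecast probably overstates the signal. Correctly tagged protein depends on exact alleles among all alleles, and his figure omits the unedited ones. In embryos, the spacer removes scaffold-bearing products without detectably adding exact ones, so the lysate may be just as faint. He should recalculate both batches as exact reads over total reads. If that fraction is flat, he should try a pegRNA carrying about 13 nt of homology, which can give severalfold more exact insertions. Evidence for tag-length inserts is thin, so he should sequence about ten embryos before scheduling assays.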